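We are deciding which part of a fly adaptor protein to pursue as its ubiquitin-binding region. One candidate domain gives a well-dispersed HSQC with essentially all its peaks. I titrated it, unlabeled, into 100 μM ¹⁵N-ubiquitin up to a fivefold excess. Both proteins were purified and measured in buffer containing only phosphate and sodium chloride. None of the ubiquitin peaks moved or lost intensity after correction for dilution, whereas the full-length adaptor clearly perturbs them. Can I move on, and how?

The usual next step is to score this domain as negative and test the remaining regions, and you should do just that.

A negative result deserves suspicion when a domain aggregates, gives a deceptively disordered-looking spectrum, and has to be studied dilute in CHAPS. The detergent may then hinder binding, so the test is repeated without it while observing the labeled partner. Your buffer contains no detergent, and you have already watched the partner for both shifts and signal loss. There is nothing to repeat.

Record that the isolated domain shows no detectable binding at these concentrations. Then divide the rest of the adaptor at predicted domain boundaries, making sure that the linkers are covered, since short motifs can bind ubiquitin. Titrate each fragment into labeled ubiquitin in the same buffer. Use the full-length protein as your positive control and the present domain as your negative control. When a fragment binds, compare its affinity with that of the whole adaptor to see whether it accounts for the entire interaction.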